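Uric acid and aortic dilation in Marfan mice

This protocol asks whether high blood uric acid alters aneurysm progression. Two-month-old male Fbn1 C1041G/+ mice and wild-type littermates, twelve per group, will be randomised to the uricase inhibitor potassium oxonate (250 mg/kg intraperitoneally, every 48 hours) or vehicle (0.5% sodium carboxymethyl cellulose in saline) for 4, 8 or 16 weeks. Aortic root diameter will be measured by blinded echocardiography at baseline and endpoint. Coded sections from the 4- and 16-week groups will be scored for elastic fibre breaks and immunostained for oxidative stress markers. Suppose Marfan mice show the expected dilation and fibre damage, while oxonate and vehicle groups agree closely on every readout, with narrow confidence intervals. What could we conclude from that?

Let's start with what oxonate needs in order to work. An injection of around 250 mg/kg is a standard way to raise urate acutely in rodents, with blood typically taken an hour or two later. Using it in a months-long study assumes that the rise persists between doses.

Our mice have active liver uricase, and oxonate is a competitive inhibitor that is cleared quickly. As it disappears, the enzyme converts the accumulated urate to allantoin. We would expect a peak within about two hours and a return towards baseline within several more. As a rough estimate, urate would be near normal for 40 or more of every 48 hours, with little reason for an effect to accumulate. Even a doubling for six hours would raise the average by only about 12%, which is far from the sustained elevation in human hyperuricaemia.

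Nothing in the protocol measures that exposure. The expected dilation and fibre breaks show that the Marfan model and readouts work, but narrow intervals only give us a precise comparison between two groups whose urate was probably similar most of the time.

We could conclude that this oxonate schedule does not appreciably alter the aortic disease, but not that high uric acid is harmless to it. To answer that, we should pilot continuous dietary oxonate with added uric acid, or liver uricase knockdown, and confirm sustained plasma elevation, including troughs, while monitoring kidney function. A sample taken shortly after an injection would falsely reassure us.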